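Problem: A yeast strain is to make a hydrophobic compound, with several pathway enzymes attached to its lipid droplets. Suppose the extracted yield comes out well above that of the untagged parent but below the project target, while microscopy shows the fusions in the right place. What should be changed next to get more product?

Action: Try fewer anchors before adding any. A gain over the parent can conceal a yield less than half that of the best single fusion. This penalty is known for prodeoxyviolacein in Saccharomyces cerevisiae with enlarged droplets and Erg1- and Tgl1-derived anchors. Competition for surface is the likely cause. Laboratories get different results, and neither outcome is established as typical, so test your own pathway.

1. Rebuild with an anchor on just the enzyme whose substrate is most hydrophobic, normally the last. Leave the rest cytosolic.
2. Point that enzyme into the droplet, which can roughly double yield in cells relative to pointing it outward.
3. Screen the remaining enzymes individually. Those with water-soluble substrates should face the cytosol, because turning them inward can stop production.
4. Culture the best single fusion, the combination and the parent side by side in triplicate, matching promoters and gene copies.
5. If the combination trails, blot both anchored strains for a fall in the key enzyme.

Adopt the best single fusion unless the combination outproduces it.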